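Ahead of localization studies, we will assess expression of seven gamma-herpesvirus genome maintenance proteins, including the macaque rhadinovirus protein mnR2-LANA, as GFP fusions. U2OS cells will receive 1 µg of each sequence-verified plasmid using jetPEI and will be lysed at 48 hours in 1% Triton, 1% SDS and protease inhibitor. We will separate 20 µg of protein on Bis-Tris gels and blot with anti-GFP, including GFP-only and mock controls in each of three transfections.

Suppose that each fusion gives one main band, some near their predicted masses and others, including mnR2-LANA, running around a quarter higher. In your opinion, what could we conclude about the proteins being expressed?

I first wonder whether the high bands could be the wrong proteins, produced by cloning errors. A quarter extra on a fusion of, say, 80 kDa would need roughly 550 additional coding bases, which sequence verification should have revealed. Frameshifts usually truncate a protein or eliminate a downstream GFP, and unstable repeats more often contract. Provided the sequencing spanned the inserts and junctions, I can set that aside.

Then I consider what the masses are calibrated against. The ladder assumes that every protein binds SDS and moves through the gel similarly. LANA-like proteins tend to have acidic, proline-rich or repetitive regions that make them migrate slowly, and an apparent excess of a quarter is well within that behaviour. The GFP-only control doesn't cancel this error, because it lacks those regions. Nor would the error be equal across seven homologues with different compositions, so a mixture of expected and high positions makes sense. Phosphorylation could contribute, but I don't need a modification to explain the shift.

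I would conclude that all seven fusions are expressed, most likely at full length, with mnR2-LANA and the other high bands migrating anomalously because of their composition. One main band each, absent from mock lanes and with little at the free-GFP position, means that fluorescence should mostly report the intended fusion. I'd report predicted and apparent masses, without claiming a specific modification or proven function, and proceed to localization.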